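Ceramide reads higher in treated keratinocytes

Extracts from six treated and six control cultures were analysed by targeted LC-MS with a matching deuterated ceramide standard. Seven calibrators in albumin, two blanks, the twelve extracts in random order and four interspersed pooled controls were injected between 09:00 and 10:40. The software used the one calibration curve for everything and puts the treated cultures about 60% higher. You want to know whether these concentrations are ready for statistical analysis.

The area ratio of a lipid to its deuterated standard can shift as an LC-MS run goes on, even when the two co-elute. This matters in sequences covering several plates or days, especially for sphingolipids, because an old calibration slope then biases later samples. Such sequences need a curve on every plate, with each sample read from the closest one.

Here, all injections took place within 100 minutes. The existing curve is already close in time to every extract, and treatment is randomised over injection order, so keep the single calibration.

Make the ordinary checks. Fit R = a + bC with 1/C weighting, where R is the area ratio and C is concentration. For discovery work, look for r² above 0.99, at least six calibrators within 25% of nominal, and pooled controls with a coefficient of variation within 25%. Confirm that blanks are clean and extracts fall within the calibrated range. Then use C = (R − a)/b and compare the groups as planned, treating each culture as one replicate.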